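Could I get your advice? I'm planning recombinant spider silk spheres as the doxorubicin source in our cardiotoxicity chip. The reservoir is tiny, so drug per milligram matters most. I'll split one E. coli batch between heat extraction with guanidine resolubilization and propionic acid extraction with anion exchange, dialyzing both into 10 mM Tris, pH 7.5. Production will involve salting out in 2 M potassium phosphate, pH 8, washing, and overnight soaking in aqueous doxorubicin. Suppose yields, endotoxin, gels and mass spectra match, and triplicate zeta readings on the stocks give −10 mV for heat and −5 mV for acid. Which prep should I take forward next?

Doxorubicin is mostly cationic at this pH, so the more negative heat prep looks like the better binder. But matching mass spectra suggest the same polypeptide, and in the same buffer it should carry much the same charge. Before relying on those five millivolts, you need some idea of what supplies them.

Residual guanidine or propionate is an unlikely explanation after thorough dialysis, and matching endotoxin removes one obvious anionic contaminant. Heat could cause a little deamidation that intact mass misses, although extensive modification should have shown. Aggregation and measurement scatter are harder to exclude, because zeta readings this close to zero are fragile, and triplicates from one split batch only establish repeatability. The stocks also have yet to undergo salting out, which refolds the silk and changes which groups are exposed.

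The explanation I take most seriously is host nucleic acid. Acid precipitation followed by anion exchange removes DNA and RNA well, whereas the heat route has no equally effective step. Protein gels, protein mass spectra and endotoxin assays would all miss it. It would make the stock more negative, and doxorubicin binds it strongly by intercalation. If it stays in the spheres, it could raise loading while holding drug back or shedding complexes that enter cardiomyocytes poorly. If it washes away, the apparent charge advantage may leave with it. Either way, the stock reading cannot rank the usable dose in your reservoir.

I would take the acid and anion exchange prep forward as the default, with moderate confidence that it is the cleaner, more reproducible material, though its capacity is still unknown. Before scaling up, check both stocks for nucleic acid with a fluorescent dye. Also load one small aliquot of washed spheres from each and compare free doxorubicin released per milligram into chip medium over your exposure period. Heat deserves to replace it only if it delivers clearly more drug without owing that advantage to contamination.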